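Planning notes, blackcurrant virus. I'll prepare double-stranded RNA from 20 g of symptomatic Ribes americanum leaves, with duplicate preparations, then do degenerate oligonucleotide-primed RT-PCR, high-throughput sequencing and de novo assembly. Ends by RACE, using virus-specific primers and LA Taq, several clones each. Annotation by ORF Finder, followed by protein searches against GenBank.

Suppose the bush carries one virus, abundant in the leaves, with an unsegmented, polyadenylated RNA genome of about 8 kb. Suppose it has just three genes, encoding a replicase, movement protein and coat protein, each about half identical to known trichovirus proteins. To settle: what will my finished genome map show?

The main thing that could distort your map is foreign sequence. Degenerate priming amplifies almost anything, so plant, fungal and reagent nucleic acids will appear among the reads. To create a false gene, though, such sequence would have to be joined into the viral contig and outweigh the reads supporting the correct junction. With one abundant virus enriched as double-stranded RNA, contaminants should form separate contigs, while occasional PCR chimeras will be heavily outnumbered. The same false join is very unlikely to dominate both preparations, and RACE independently anchors the ends.

Annotation also deserves a thought, because ORF Finder will list short, chance reading frames on both strands of any 8 kb sequence. These would mislead you only if you accepted every one as a gene. Your three real proteins will be long, and roughly 50% identity gives unmistakable database matches, so separating them from the chance frames should be easy. Overlaps won't hide them, since each frame is searched separately, although an upstream in-frame AUG could leave an exact start position provisional.

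Your finished map should therefore show the genome as it is: one RNA of about 8 kb with three genes, short untranslated regions at both ends and a 3′ poly(A) tail. Assuming the usual trichovirus arrangement, the replicase comes first, covering roughly 5.5 to 6 kb and containing methyltransferase, helicase and polymerase domains. It will be followed by a movement protein gene of roughly 1.2 to 1.4 kb and a coat protein gene of roughly 0.6 kb, probably with overlaps between neighbours. Each protein should match its trichovirus counterpart at about half identity, pointing to a new virus in or close to that genus.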